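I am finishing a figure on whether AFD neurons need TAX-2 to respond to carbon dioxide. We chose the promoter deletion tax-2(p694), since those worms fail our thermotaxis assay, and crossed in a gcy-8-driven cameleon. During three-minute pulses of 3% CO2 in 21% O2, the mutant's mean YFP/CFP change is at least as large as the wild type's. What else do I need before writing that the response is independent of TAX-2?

You need to image the null, tax-2(ot25), alongside your strains. Failed thermotaxis does not show that p694 removes all TAX-2 function from AFD. The late CO2 rise is enhanced in p694 but absent in the null, so your allele alone points to the wrong conclusion.

Cross in the same cameleon, keeping and sequencing dim progeny, because gcy-8 expression depends on tax-2. Lengthen exposures for the null and run wild types at matching settings. Aim for 10–20 animals per genotype over several days.

Next, replace the pulse mean, which lets the early dip cancel the rise, with three values of (Rf − R0)/R0:

| Phase | R0 window | Rf window |
|---|---|---|
| Dip | 30–10 s before onset | 10–30 s after onset |
| Rise | Final 30 s before onset | Final 30 s of CO2 |
| Removal spike | 16–8 s before removal | 8–16 s after removal |

Call a phase absent only if a wild-type-sized change would exceed your noise. Expect some response to survive in both mutants, suggesting another pathway. Why the alleles disagree is unresolved, and AFD-specific rescue would help you test it.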